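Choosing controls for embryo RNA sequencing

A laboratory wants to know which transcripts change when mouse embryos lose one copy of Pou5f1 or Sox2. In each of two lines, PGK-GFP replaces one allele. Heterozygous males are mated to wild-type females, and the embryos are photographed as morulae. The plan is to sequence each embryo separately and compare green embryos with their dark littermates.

The comparison requires dark embryos to be noncarriers, so first predict visibility from each host gene's strong zygotic onset. Despite sharing PGK, the reporters can appear around eight cells at Pou5f1 but only in blastocysts at Sox2. The green fraction is 0.5 × d, where d is the fraction of carriers detectable. Pou5f1 morulae should sort well, but about half the dark Sox2 "controls" will be heterozygous. Genotype those embryos directly, or sort that line near day 4.5. Because the timing evidence is only qualitative, verify both sorts by genotyping before sequencing.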